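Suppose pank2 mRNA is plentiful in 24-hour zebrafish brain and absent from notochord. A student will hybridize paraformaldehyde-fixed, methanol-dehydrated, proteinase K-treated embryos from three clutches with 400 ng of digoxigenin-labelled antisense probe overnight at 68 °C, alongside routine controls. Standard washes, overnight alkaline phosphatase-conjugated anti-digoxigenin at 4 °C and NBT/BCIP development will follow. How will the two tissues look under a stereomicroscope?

The colour your student sees is precipitate formed wherever alkaline phosphatase acts on NBT/BCIP. It reports enzyme location, so besides properly hybridized probe, it could come from the embryo's own phosphatases or from probe or antibody retained nonspecifically.

Endogenous enzyme is unlikely to contribute much, because fixation, methanol and especially a night at 68 °C leave very little activity in embryos this young. Sticking deserves a little more thought, since the notochord and brain ventricles can hold reagents and take on colour during long development. To spoil the comparison, though, that background would have to build nearly as fast as the signal from a plentiful transcript. In a usual hybridization volume, 400 ng is a reasonable amount of probe, and with stringent hybridization and standard washes the brain should stain well before background matters. Poor penetration could hide real signal, but proteinase K-treated 24-hour embryos are readily permeable, and they have too little pigment to obscure either tissue.

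If there were no pank2 mRNA in the brain at all, you would expect it to stay pale or acquire only a faint, diffuse tint, much like a sense-probe control developed for the same time. A no-probe control would likewise reveal any contribution from antibody sticking or surviving phosphatase. Nothing in this protocol suggests that either would give strong staining in the brain.

So you should see clear blue-purple staining in the brain, while the notochord remains an unstained or nearly colourless rod along the trunk, comparable to the negative controls. Have the student stop development once the brain is distinct and those controls are still pale.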